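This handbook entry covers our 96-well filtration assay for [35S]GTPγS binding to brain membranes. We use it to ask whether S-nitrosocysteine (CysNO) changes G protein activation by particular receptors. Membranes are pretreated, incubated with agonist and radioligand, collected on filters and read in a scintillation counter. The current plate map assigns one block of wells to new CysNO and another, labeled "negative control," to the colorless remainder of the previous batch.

1. Relabel the old batch as a treatment. Fading shows that donor is gone, but its breakdown products may be active. In brain sections, two-day-old CysNO exposed to light and air can nearly erase receptor responses, including the muscarinic response that fresh donor enhances. This is not established for membranes, so check it on your plate.
2. Add untreated and pH-matched vehicle wells, because you need references that contain no decomposition products.
3. Test several receptors, including adenosine A1, which fresh donor barely affects in sections. Loss of every response suggests nonspecific interference and disqualifies the batch. Accept it as a control only if it proves inactive.
4. Give every treatment its own basal wells, since basal binding may shift. Calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
5. Establish specificity with donors made immediately before use. Look for reversal by 1 mM dithiothreitol during labeling, a matching effect from S-nitrosoglutathione, and none from nitroprusside or 8-bromo-cGMP. That pattern supports S-nitrosylation without excluding S-thiolation.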